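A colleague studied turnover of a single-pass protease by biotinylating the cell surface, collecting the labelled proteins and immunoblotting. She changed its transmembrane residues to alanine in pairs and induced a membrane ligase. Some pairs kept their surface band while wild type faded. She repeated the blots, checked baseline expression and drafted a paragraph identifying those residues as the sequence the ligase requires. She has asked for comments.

The blots show that these alanine pairs are incompatible with removal, and the paragraph should stop there for now. Each mutant both loses native side chains and acquires new ones. The new ones could disturb a helix whose exact sequence the ligase never needed, perhaps by changing its tilt or self-association, although those mechanisms are unproven. Reproducibility and normal expression fit both explanations, whether the readout is a blot or a cytometer.

The most useful addition is a protease whose entire hydrophobic segment is an equally long run of valines. Leave the anchoring residues, neighbouring regions and cytoplasmic lysines alone. Verify a comparable surface band before induction, then measure its loss alongside wild type and a resistant tail truncation. A construct that fails to assemble or reach the surface cannot answer the question.

Normal loss would show that the replaced side chains are dispensable and point to interference by the alanine pairs. Native valines would still need checking in polyleucine. Persistence would support her proposed requirement, especially if a different ligase could still remove the construct.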